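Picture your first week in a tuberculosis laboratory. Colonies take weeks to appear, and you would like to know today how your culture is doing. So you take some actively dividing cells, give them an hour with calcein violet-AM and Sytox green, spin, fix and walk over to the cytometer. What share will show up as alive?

Many of you will say two thirds, reasoning that wax keeps calcein out and formaldehyde lets Sytox in. But the dye loads nicely, and the staining pattern holds through fixation. The answer is about 90 to 95 percent calcein-only, with five percent or less Sytox-only.

To see that, you have to put the line in the right place. Even healthy cells glow faintly with Sytox. So use your unstained tube to decide where calcein begins, then put up your untreated, double-stained tube and draw around that entire live population. Stained, heat-killed cells show you where the dead ones belong.

When would two thirds be right? When the flask has been sitting for a week or more. Those cells increasingly take both colours, although they still grow on plates. Notice the cost of expecting too little: you would accept an old flask or a misplaced line without a second look.

These numbers come from just one strain in one laboratory. With yours, mix fresh and killed cells in known ratios and see whether you recover them.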